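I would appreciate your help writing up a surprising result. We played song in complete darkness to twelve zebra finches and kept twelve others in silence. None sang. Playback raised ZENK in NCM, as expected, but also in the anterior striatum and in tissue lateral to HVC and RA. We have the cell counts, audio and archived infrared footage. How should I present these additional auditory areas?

Hold off on calling them auditory. Finches often hop to song in the dark, and hopping induces ZENK in those very places.

Have someone who has not seen the sections score movement, blind to group, from an hour before playback to its end. They should derive a stillness threshold from resting controls and apply it to every bird. Compare only awake birds that pass, and report the exclusions. Induction found only in movers is movement-associated.

You might lose half your listeners, though that rate is poorly established. If too few remain, divide the shortfall by your observed pass rate and test that many more.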